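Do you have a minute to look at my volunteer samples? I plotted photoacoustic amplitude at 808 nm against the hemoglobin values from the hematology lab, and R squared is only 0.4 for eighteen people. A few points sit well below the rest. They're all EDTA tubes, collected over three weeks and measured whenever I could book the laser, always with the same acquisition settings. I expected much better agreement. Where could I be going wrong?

I'd first suspect sample handling, especially with a few low outliers. Plot the residuals against storage time and measurement date, then check these in order.

1. Cells may have settled, leaving you sampling plasma-rich blood. Bring tubes to room temperature, invert ten times and read immediately. If the low points recover, that's your answer.
2. Older samples may have hemolyzed, or some may contain clots. Substantial lysis can lower near-infrared amplitude while the lab's total hemoglobin stays the same, though faintly pink plasma is unlikely to explain an outlier. Look for clots and red plasma in a spun aliquot, and measure future samples within a day.
3. Identical settings don't guarantee identical pulse energy, alignment or temperature. If residuals cluster by session, fix the geometry and temperature, and normalize to a sealed ink reference.

A narrow hemoglobin range also lowers R squared, so check your error in g/dL. If it's still unclear, test linearity with fresh cells in their own plasma at 6 to 18 g/dL.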